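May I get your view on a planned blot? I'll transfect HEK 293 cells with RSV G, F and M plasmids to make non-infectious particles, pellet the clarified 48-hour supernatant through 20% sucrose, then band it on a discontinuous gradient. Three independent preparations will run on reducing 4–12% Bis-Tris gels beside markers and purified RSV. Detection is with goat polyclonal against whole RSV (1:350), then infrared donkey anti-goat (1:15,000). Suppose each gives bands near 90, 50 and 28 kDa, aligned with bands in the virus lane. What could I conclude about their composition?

The infrared signal marks wherever the anti-goat antibody binds, either to the goat primary or directly to something on the membrane. The expected targets fit well: glycosylated G runs near 90 kDa, reduced F1 near 50 kDa and M near 28 kDa.

Antiserum against whole virus can also recognise host proteins, which may occur in both co-purifying vesicles and the virus standard. However, these would have to mimic all three viral sizes while giving few other bands. Alternatively, the secondary could recognise bovine IgG chains near 50 and 25 kDa if serum was used. Fetal serum contains little IgG, the cushion and gradient remove most soluble protein, and neither chain explains the 90 kDa band.

Without viral proteins, the likely result would be a blank lane or a faint, differently spaced pattern. A mock-transfected preparation would confirm this directly.

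The reasonable conclusion is that all three preparations contain G, cleaved F and M in material that pellets and bands as particles. The blot does not establish purity, F conformation or that all three proteins share individual particles. Band intensities also cannot give their proportions, because the antiserum recognises each protein differently.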